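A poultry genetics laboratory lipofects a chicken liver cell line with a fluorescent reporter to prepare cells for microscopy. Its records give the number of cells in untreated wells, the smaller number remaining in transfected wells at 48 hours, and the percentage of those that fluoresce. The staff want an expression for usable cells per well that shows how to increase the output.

Let N be the untreated live count, s the relative live count after transfection, and p the positive fraction among survivors. Yield is then N × s × p, so optimizing p alone ignores losses.

If lipofection triggers apoptosis, caspase activity lowers s. Inhibiting caspases should therefore raise s, and it can raise p too, multiplying the gains. Accordingly, give 100 µM Q-VD-OPh 20 minutes before the complexes and retain it for 48 hours. This is unproven in chicken cells, so check yield against matched DMSO, including floating cells in the harvest.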